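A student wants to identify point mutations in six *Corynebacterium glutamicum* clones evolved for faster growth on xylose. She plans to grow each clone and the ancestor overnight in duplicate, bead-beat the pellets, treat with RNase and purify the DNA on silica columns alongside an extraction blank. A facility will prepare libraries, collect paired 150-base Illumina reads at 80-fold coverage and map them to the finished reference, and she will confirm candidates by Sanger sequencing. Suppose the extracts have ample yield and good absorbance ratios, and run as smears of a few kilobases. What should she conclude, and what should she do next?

A smear of a few kilobases is the expected result of bead-beating. The tough, mycolic acid-containing envelope of *C. glutamicum* calls for vigorous lysis, and the force that opens the cells also breaks the chromosome. The familiar preference for a tight, high-molecular-weight band matters when an application needs long molecules, as long-read sequencing does. Paired 150-base reads need inserts of only a few hundred bases, so this DNA will be fragmented further during library preparation anyway.

Nuclease degradation could also produce a smear, but bead-beating already explains it, and extensive digestion would tend to push the material toward much smaller sizes. Residual RNA is unlikely to account for kilobase material after RNase treatment, while the good ratios argue against substantial protein or salt carryover. Mechanical breaks fall nearly at random, so they should not leave systematic gaps in coverage. Any occasional damaged base would appear in scattered reads, whereas a true mutation in a clone should appear in nearly all of the roughly 80 reads covering it.

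Differences between the laboratory strain and the reference could masquerade as evolved mutations, but sequencing the ancestor removes those, and the duplicates and Sanger confirmation guard against other false calls. Short reads may miss changes within repeats or leave rearrangements unresolved. That limitation comes from the read length, however, so longer input DNA would not cure it, and it has little bearing on a search for point mutations in a compact genome with a finished reference.

The extracts are very likely fit for purpose, and repeating them with gentler lysis would cost time without improving the answer. She should submit them as they are, compare each clone with the ancestor, and confirm the candidates by Sanger sequencing as planned.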